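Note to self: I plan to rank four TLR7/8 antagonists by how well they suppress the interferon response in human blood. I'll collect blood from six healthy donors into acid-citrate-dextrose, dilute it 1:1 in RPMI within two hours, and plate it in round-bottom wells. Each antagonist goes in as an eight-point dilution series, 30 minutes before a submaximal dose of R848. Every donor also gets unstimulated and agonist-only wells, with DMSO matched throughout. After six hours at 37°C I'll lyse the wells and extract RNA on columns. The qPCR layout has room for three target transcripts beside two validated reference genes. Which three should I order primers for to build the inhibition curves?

You are reading whole blood six hours after R848. That allows time for plasmacytoid dendritic cells and monocytes to release type I interferon, and for the surrounding leukocytes to respond. The conventional choice is three strongly induced interferon-stimulated genes, such as IFIT1, MX1 and ISG15.

If those produced a wrong ranking from a well-run experiment, what would have happened? Most probably they would have saturated. A little interferon can induce them strongly, so an antagonist might remove much of the cytokine before the transcripts began to fall.

Your design gives some protection, since the agonist dose is submaximal and each compound has eight concentrations. More importantly, all four antagonists are read through the same downstream response in the same donors. Some saturation would shift their apparent potencies in the same direction and should largely preserve their order. It becomes damaging mainly if the curves never come down.

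Would the interferon transcripts themselves be safer? They sit closer to the receptor, but come from relatively few cells and may be past their peak by six hours. IFNB1 and the IFNA genes also lack introns, so residual genomic DNA could flatten the bottom of a curve. TNF and IL6 would report the inflammatory arm, which is a different question from the one you are asking.

Citrate lowers free calcium and somewhat acidifies the blood, which could affect absolute potency. However, you dilute into buffered medium and treat every compound alike, so it gives no reason to choose different genes. Donors will differ in baseline expression, but their own unstimulated and agonist-only wells account for that. Globin RNA is little obstacle to targeted qPCR of abundant transcripts.

Order primers for IFIT1, MX1 and ISG15. Average their reference-normalised log expression into one score, fit the inhibition curves within each donor, and rank the compounds across donors. Before the full run, use a short R848 titration to confirm that your dose is submaximal for these particular transcripts. I am confident that this panel suits the question, though antagonists of very similar potency may remain tied with six donors.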